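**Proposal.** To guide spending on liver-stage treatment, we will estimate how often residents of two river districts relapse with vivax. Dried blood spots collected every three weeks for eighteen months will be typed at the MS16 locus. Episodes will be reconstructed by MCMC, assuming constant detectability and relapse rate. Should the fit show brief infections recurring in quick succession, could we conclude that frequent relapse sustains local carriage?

**Review.** This aim counts events whose beginnings are unseen and whose successive occurrences may be indistinguishable. In such records, number and length trade against each other: the same span can be filled by one long event or many short ones. An error in length then becomes an opposite error in the count.

Here the span is a series of blood spots bearing one MS16 allele, and the proposed type of model has a known tendency to fill it with too many episodes. Each unnecessary division creates a relapse. The anticipated finding is thus also what prolonged blood infection could produce, and accepting it could exaggerate the number of episodes that liver-stage treatment would prevent.

The conclusion would not follow from the fit alone. Please state that duration and time to relapse are both expected to be underestimated, so that the duration is a probable lower bound and relapse frequency is probably overstated. Add simulations of this design in which infections last several times the fitted mean and relapses are less frequent, over a range of shapes and detectabilities, and refit using identical priors. If these reproduce the finding, carry both explanations into the spending analysis. Individual recurrences should be assigned only a probability of being relapses.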